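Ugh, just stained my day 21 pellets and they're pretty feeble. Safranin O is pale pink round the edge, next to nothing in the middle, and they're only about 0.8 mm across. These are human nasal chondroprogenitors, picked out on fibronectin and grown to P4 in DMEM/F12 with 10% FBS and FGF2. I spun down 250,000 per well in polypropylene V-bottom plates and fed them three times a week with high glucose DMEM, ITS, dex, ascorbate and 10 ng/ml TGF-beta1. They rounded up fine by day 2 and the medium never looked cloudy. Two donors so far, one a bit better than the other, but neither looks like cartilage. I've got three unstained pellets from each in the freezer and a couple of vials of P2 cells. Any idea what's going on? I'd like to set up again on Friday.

My best bet is that the cells lost potency during expansion, with the medium compounding it. In order, I'd suspect:

1. The cells are too far along. Use P2 or P3, harvested at about 80% confluence.
2. The medium is incomplete. DMEM has no proline, so if your list is everything, add 40 µg/ml, plus 1 mM pyruvate and 1.25 mg/ml BSA. Use 100 nM dex and 50 µg/ml ascorbate-2-phosphate, since plain ascorbate decays within hours.
3. The TGF-beta is weak. Reconstitute a new vial as directed, usually in 4 mM HCl with BSA, and add it fresh at each feed.
4. The stain is underreading. Run native cartilage alongside and keep the alcohol rinses brief.

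Before Friday, restain with that control and run DMMB and DNA assays on two papain-digested pellets per donor. GAG below roughly 5 µg per µg DNA confirms poor matrix, while very low DNA suggests cell loss.

Thaw the better donor's P2 cells today, and delay a few days if numbers are short. Make 200,000-cell pellets in at least 200 µl, comparing your current medium, the corrected medium, and corrected medium plus 100 ng/ml BMP-2 or BMP-6. Include P4 cells if you have any, to test passage directly.

If everything stays pale, try fresh, unsorted P1 chondrocytes. Fibronectin can catch about half of a septal digest, so unless you cloned them, your cells may be mostly ordinary chondrocytes with no matrix advantage. This varies between labs, so check by pelleting selected and unsorted cells from one donor at the same passage.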